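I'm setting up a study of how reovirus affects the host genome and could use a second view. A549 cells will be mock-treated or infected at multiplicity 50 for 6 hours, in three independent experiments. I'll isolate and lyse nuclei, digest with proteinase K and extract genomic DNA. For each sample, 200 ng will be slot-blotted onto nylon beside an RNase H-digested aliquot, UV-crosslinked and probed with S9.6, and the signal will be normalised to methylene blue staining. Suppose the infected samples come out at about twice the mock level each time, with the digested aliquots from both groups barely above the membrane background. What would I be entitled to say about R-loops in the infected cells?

S9.6 binds RNA:DNA hybrids, which survive a gentle proteinase K extraction and stay with the genomic DNA. It also binds double-stranded RNA, more weakly. That deserves a thought here, because reovirus has a double-stranded RNA genome, you are adding a lot of virus, and isolated nuclei always carry some cytoplasm with them. Any such RNA would favour the infected samples, so it could in principle mimic your result.

The RNase H aliquots settle this. Under normal conditions the enzyme degrades RNA that is paired with DNA and leaves double-stranded RNA intact. If viral or cellular RNA duplexes accounted for the doubling, the digested infected slot would retain a signal about as strong as the entire undigested mock slot. Instead, both digested samples fall almost to membrane background, so double-stranded RNA contributes too little to explain the difference.

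The other parts of the design support a simple reading. Methylene blue corrects for the amount of nucleic acid retained on the nylon, and the increase recurs in three independent infections. Reovirus also has no DNA stage in its replication, so the DNA in these hybrids belongs to the host.

You would therefore be entitled to say that infection raises RNase H-sensitive RNA:DNA hybrid signal in A549 nuclear DNA about twofold at 6 hours and a multiplicity of 50, and to interpret that as an accumulation of R-loops. This is a bulk measurement, averaged across the genome and the cell population, so it describes their overall level without identifying the loci or the mechanism. Show the digested slots beside the undigested ones, plot the three normalised ratios individually, and report that reovirus infection increases global R-loop levels under these conditions.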